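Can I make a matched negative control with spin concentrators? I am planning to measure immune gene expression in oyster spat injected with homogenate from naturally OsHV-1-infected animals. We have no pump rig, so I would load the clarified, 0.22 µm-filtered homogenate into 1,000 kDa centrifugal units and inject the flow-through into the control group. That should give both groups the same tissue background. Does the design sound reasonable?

Your control group could end up infected. With 750 kDa hollow fibres, roughly 5% of the OsHV-1 genomes reach the permeate, conceivably through pores wider than the rating suggests. Susceptible oysters injected with it die, even though they get a twentieth of the dose. I wouldn't transfer that percentage to a spin unit, but neither would I trust the number on its label. If both groups are infected, the genes you are looking for may show little difference.

Here is how to settle it.

1. Choose the setup. If you can borrow a rig, start with 750 kDa fibres followed by 500 kDa fibres, which gives nonlethal material with a faint qPCR signal at worst. Two successive spin units, the second tighter, might do the same. Going straight to one 500 kDa pass is more of a gamble, as in the paired arrangement that membrane sees only a twentieth of the virus.

2. Process about 10 ml of homogenate at full strength, using the same devices, speed and time that you intend for the experiment.

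3. Top up the retentate and flow-through to the original volume with sterile seawater, and run qPCR on both and on the feed.

4. Work out how many genomes each animal would receive in 100 µl. An impressive percentage removal can conceal a dose of a hundred thousand.

5. Inject susceptible spat with 100 µl of flow-through, keeping feed-injected and seawater-injected groups in separate tanks. Record deaths and run qPCR on the survivors. Give this step the most weight, because even a surviving oyster is a poor control for immune expression if it is infected.

For the retained virus alone, you would simply compare recoveries, and fibres of either 500 or 750 kDa are usable. For your control, run the pilot now and hold off on the expression experiment until the flow-through leaves spat alive and uninfected.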